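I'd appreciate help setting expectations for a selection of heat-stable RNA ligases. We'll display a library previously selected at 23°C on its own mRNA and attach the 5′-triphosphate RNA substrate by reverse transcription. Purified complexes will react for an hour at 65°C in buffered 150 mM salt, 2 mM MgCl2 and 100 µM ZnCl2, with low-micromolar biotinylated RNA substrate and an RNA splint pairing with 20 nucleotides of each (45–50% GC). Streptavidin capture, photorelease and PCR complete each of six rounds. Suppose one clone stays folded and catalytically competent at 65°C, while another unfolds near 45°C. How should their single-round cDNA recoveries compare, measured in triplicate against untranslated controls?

A cDNA is recovered when its displayed enzyme joins the attached substrate to the biotinylated RNA, so recovery requires both a folded protein and an assembled junction at 65°C.

If the splint melted, both clones would look dead. However, these are RNA–RNA helices, which are considerably more stable than their DNA equivalents. A 20-base-pair arm with 45–50% GC, at micromolar strand concentrations in 150 mM salt and 2 mM magnesium, should melt at roughly 70–80°C. A substantial share of the substrates, probably most, will therefore be splinted, and strands that separate can reanneal during the hour. Both clones use the same splint, so incomplete occupancy would trim the yield without changing their ranking.

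The proteins are what differ. The stable clone has an hour to ligate its own tethered substrate once. The other is about 20°C above its unfolding transition and will be almost entirely inactive throughout the incubation, however well it performed at 23°C.

Expect the stable clone to give cDNA recovery clearly above the untranslated controls in all three replicates, while the clone that unfolds near 45°C stays at or near that background. The exact ratio depends on ligation rate and nonspecific bead binding, but it should strongly favour the stable clone and compound over your six rounds.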